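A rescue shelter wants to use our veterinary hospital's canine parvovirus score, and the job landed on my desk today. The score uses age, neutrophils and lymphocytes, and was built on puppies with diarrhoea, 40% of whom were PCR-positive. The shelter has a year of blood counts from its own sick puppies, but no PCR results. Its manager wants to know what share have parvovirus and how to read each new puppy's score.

Those blood counts cannot settle the share. Their mean prediction will drift towards our 40%. Expectation-maximisation looks cleverer, but it requires infected and uninfected shelter puppies each to resemble their hospital counterparts closely. Earlier sampling, worms or another analyser could move the counts, and the algorithm would amplify that movement and call it parvovirus. I have no good evidence on how large the error is in dogs, though local PCR would let me check.

So I will ask for PCR on about 100 consecutive puppies with diarrhoea, within our training ages and regardless of score. That gives prevalence π to roughly ±10 points. Until then, I will label the scores uncalibrated.

Next I will add ln[π/(1 − π)] − ln(0.40/0.60) to each puppy's log-odds. On further confirmed puppies, I will compare calibration plots and deviance with and without the change, refitting the intercept and slope if needed. We will set the isolation threshold from shelter results and remeasure π as the seasons or intake change.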